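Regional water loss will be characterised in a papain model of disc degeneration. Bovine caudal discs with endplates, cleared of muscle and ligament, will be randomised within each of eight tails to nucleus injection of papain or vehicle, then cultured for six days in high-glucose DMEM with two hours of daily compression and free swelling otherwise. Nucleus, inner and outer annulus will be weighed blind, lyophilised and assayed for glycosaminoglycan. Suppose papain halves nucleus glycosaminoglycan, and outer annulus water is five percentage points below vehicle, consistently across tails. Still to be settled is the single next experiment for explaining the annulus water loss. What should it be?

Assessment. The leading explanation is mechanical. A nucleus with half its glycosaminoglycan holds less pressure, transferring compression to the annulus and expressing water from it. Measuring nucleus pressure would seem the natural next step, but pressure would probably fall whatever caused the annulus result, so the alternatives need weighing first.

Papain could reach the outer annulus through the tissue or needle track and reduce its fixed charge directly. Regional glycosaminoglycan is already being assayed, so substantial depletion will be visible without a separate tracing study. Alternatively, fragments migrating from the nucleus could add dry mass and lower the water percentage. However, an illustrative fall from 70 to 65 per cent at constant water mass requires about a quarter more solids, which is implausible from mobile fragments. Uneven drying during dissection is also unlikely to produce a consistent difference with blind weighing and randomisation within tails.

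The culture schedule is harder to dismiss. These discs spend twenty-two hours a day swelling freely, stripped of surrounding tissue, with the outer annulus directly exposed to medium. Water expressed during two hours of compression has ample opportunity to return. Both groups may consequently be wetter than fresh tissue, with papain discs simply having swollen less, though reports are mixed on whether cultured outer annulus swells above its fresh level. A deficit relative to vehicle cannot distinguish that from actual loss, and it might arise with no applied load at all. Removing compression tests the mechanical account directly, while a starting value establishes which way the water moved.

The next experiment will therefore cross papain or vehicle with daily compression or none, randomised within tails, with a fifth disc from each tail sampled fresh. All cultured discs will be harvested at the same point in the daily cycle as before. A deficit confined to loaded discs will support load transfer, whereas an undiminished deficit without load will indicate altered swelling. Confidence is good that this design separates the two, although which will prevail remains open.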